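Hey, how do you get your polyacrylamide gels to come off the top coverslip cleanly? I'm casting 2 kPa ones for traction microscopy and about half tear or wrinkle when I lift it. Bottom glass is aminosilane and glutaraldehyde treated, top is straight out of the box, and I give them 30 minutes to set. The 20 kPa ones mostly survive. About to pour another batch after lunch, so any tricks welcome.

Make the top coverslip hydrophobic, since soft gels tear when they cling to bare glass. Wipe it with Rain-X, or use Sigmacote in the hood, let it dry, then rinse with water and buff off any haze.

- After the 30 minutes, submerge the sandwich in PBS for 5 to 10 minutes. Ease up one edge with a razor or fine forceps while it's still submerged.
- Check that the leftover mix has set. If it hasn't, or the gels are tacky, make fresh APS and degas for 15 minutes, as oxygen inhibits polymerisation.
- If they still tear, cast thicker, around 100 µm (about 25 µl under an 18 mm round coverslip).

Check the beads on your first gel, because the coating can change their distribution at the surface.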